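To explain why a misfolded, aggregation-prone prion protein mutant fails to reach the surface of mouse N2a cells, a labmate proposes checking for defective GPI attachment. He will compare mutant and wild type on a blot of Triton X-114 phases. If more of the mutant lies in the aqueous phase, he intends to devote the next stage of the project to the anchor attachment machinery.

The customary reading treats aqueous protein as unanchored, but some aggregating prion mutants in these cells partition partly into water while possessing anchors. He could end up pursuing a defect that does not exist.

He should test a split mutant with phosphatidylinositol-specific phospholipase C (PIPLC). First, 120 µL of lysate in 2% Triton X-114 receives an equal volume of 6 M guanidine hydrochloride for 45 minutes at room temperature. Next come 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer. Stopping at this dilution, about 0.5 M guanidine, would make even an anchored protein look insensitive to PIPLC.

He must separate at 37°C, remove the aqueous phase, and clear the detergent on ice with 550 µL of 0.1% buffer. Matched tubes then spend 2.5 hours at room temperature with or without 8 U PIPLC before another separation and blot, with wild type as the digestion control.

If the enzyme removes mutant from the detergent, he should conclude that it does acquire an anchor and investigate folding and retention next.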